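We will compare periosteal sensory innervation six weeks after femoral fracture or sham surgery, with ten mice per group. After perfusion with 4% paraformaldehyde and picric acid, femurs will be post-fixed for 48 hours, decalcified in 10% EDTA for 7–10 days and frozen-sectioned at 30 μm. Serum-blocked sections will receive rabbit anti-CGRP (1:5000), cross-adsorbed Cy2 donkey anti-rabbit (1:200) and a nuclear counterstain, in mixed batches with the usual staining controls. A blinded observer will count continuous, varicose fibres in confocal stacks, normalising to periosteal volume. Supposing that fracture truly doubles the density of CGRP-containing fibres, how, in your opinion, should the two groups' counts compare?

The first thing I would consider is whether fractured bone could produce more false fibres than sham bone. Callus and marrow can bind antibody non-specifically and autofluoresce in the Cy2 channel, and only one group has callus. To turn a doubling into a tripling, however, the false profiles would have to be as numerous as the entire sham innervation. This background is usually diffuse, granular or cell-shaped, whereas you are counting continuous, beaded threads through a confocal stack, within the periosteum. With dilute primary antibody, serum blocking, a cross-adsorbed secondary and your staining controls, I would expect very few such mistakes. Background would matter much more if you were measuring total fluorescence.

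Processing could also hide real fibres, through antigen loss or incomplete antibody penetration. But CGRP survives formaldehyde and picric acid fixation well, EDTA is a gentle decalcifier, and 30 μm frozen sections are routinely stained through their depth. Missing the same fraction of fibres in both groups would leave the ratio unchanged, and mixed batches remove the most obvious source of unequal losses.

Finally, the periosteum thickens after fracture, so fibre number and fibre density can diverge considerably. Your supposition concerns density, though, and dividing by periosteal volume measures exactly that. Its boundary is less distinct over callus, but with a consistent anatomical rule and the nuclear counterstain, that uncertainty should be small beside a twofold effect.

I would therefore expect the fracture group to show about twice as many CGRP-positive fibres per unit periosteal volume as the sham group, with ordinary scatter between mice. Raw counts per section could rise by more than twofold if the periosteum is still thickened, so the normalised values are the ones to compare. The protocol is suitable as it stands.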